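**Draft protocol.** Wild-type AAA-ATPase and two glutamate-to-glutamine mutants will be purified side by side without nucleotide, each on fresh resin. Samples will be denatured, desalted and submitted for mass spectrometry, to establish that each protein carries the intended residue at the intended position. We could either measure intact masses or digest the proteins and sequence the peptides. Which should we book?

**Comments.** Carryover between purifications would be the common worry, and fresh resin removes it.

The variants do share one preparation, and uniform conditions can penalise whichever candidate they fit least. In simulations, for example, a single charge adjustment can suit magnesium while making calcium bind too feebly. AAA-ATPase mutants can likewise gain or lose apparent defects according to purification nucleotide, despite brief ATP treatment, which is why functional comparisons need preparations with and without ADP.

That may well happen to these proteins, but it can only mislead a measurement of behaviour. You are asking about sequence, which ADP cannot change.

1. Purify once, without nucleotide, as drafted.
2. Book peptide sequencing, since intact mass cannot locate these one-dalton changes.
3. Choose a protease that gives peptides covering both sites, and confirm each residue against wild type from the fragment spectra.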